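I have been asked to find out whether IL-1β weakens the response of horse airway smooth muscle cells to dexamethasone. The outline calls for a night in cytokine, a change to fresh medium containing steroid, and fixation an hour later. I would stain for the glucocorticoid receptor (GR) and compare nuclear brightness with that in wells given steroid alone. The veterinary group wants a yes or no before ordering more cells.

That medium change bothers me, because it removes the IL-1β. In A549 lung cancer cells, overnight IL-1β lowers steroid-driven nuclear GR by about 30% if it stays through the challenge, but gives no clear drop if it is washed out. Horse muscle may behave differently, so I can't borrow that figure, but I should check before reporting a no.

I need three arms run together: steroid only, pretreatment followed by steroid alone, and pretreatment followed by steroid plus the same cytokine concentration. I'll add vehicle and cytokine-only controls and give every well identical medium changes.

For each arm I'll calculate 100 × nuclear intensity / steroid-only nuclear intensity, then put a confidence interval on the difference between the two pretreated arms. Stronger inhibition with continued exposure would mean the cytokine must stay in. Similar inhibition would mean the effect survives washout, and none in either would send me to verify cytokine activity and dose. Cytoplasmic and total GR will help me spot receptor loss.

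I'm adding the continuous arm to the first plate.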